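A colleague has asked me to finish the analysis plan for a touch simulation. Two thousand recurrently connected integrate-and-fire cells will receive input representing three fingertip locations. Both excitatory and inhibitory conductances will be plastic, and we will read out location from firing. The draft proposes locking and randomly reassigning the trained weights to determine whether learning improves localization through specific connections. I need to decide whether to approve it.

I can't approve it with only that control. When learning strengthens inhibition in an easy task like this, locking and reassigning weights can wipe out decoding, although an untrained random network with the same final balance achieves almost all of the gain. We could mistake a damaged network for evidence that specific connections were needed.

So I need the balance, g, before and after learning. It is inhibitory strength over excitatory strength, with each calculated as mean peak conductance (learned weights included) × decay time × |resting potential − reversal potential|.

Next I'll make a fresh draw from our starting weight distribution and scale its inhibition by g after learning divided by g before. Plasticity stays off. The starting, trained and scaled networks will receive identical touches, with readouts fitted separately and evaluated on reserved trials across several seeds.

A large shortfall would send me on to match mean strengths by connection type, plus evoked rates, irregularity and synchrony. Any gain the scaled network does recover goes into our report as not requiring learned connectivity.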